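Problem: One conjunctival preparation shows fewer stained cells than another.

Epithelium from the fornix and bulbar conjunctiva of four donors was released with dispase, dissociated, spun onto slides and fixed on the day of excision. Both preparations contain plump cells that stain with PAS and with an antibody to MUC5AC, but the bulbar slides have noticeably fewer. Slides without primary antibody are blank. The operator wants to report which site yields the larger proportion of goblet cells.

Likely cause: The sites really differ. The fornix is normally rich in goblet cells, and an ordinary count will answer the question.

Staining becomes misleading when conjunctival cells have spent a week or two in culture, particularly on plastic without serum. They can then remain positive after MUC5AC transcripts have disappeared, possibly because they retain old mucin. These cells were fixed on the day they left the eye, so there was no culture period in which that could happen. No RNA time course or blot is needed.

Action:

1. Confirm that both sites received the same digestion, fixation and staining. Look for ruptured cells, since rough handling can lower the count.

2. Code the slides so that the scorer does not know the site. Set the positive threshold using the control slides, and keep the imaging settings constant.

3. Choose fields on a regular grid from a random starting point. Include the center and edge of each spot, because cells may settle unevenly.

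4. Count several hundred intact, nucleated cells per preparation, or more if positives are rare. Record those with cytoplasmic MUC5AC, ignoring loose strands of mucus.

5. Calculate the goblet cell percentage as 100 × positive cells ÷ all cells counted. Check that the PAS slides give broadly the same picture.

6. Average replicate slides, then subtract the bulbar percentage from the fornix percentage for each donor. Report all four differences with their mean and confidence interval. The sample size is four, however many fields were scored.

If the fornix is consistently higher, report that it yielded the larger proportion of goblet cells.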